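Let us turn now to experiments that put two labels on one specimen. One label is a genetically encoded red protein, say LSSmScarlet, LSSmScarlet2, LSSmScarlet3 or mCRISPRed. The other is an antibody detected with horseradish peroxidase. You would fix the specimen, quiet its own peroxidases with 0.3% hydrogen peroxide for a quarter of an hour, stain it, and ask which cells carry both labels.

That sounds gentle, yet with purified proteins in buffer it extinguishes all three LSSmScarlets and halves the signal of mCRISPRed. Whether fixation protects them is an open question, and a comparable loss would make labelled cells look unlabelled.

So photograph two spare fixed specimens. Put one in peroxide and one in buffer, wash, and photograph the same cells at unchanged settings. Subtract background, divide after by before, and count cells. If the two match, keep the block and confirm through one full stain. If peroxide does worse, try peroxide-free antibody staining first, or capture the red image before blocking.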